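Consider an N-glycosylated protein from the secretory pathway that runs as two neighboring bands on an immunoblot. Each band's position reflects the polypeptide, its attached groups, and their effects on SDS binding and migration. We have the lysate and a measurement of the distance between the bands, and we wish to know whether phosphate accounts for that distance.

The usual approach tries phosphatase and PNGase F separately, which assumes their effects are independent. Yet phosphatase closes a gap only if it reaches the phosphate and removal visibly alters migration. Glycans might defeat either condition, however well a control substrate responds. PNGase F alone leaves protein-bound phosphate in place. Both single digests can therefore preserve a phosphate-dependent gap.

It follows that you should deglycosylate two matched, denatured aliquots, add phosphatase to one, and compare their gaps. Closure with conserved signal implies probable phosphorylation. The actual mechanism and its prevalence remain unsettled.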